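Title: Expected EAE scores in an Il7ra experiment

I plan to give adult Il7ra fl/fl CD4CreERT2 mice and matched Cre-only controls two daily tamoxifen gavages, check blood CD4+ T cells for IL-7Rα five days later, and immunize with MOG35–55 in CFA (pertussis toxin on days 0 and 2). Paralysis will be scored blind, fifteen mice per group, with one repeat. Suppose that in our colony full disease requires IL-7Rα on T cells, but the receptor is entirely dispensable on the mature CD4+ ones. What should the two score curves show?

The two curves should essentially overlap, with similar incidence, onset, peak and later course in both runs. Assuming a C57BL/6 background, expect first signs at roughly days 10–14 and a peak around days 15–20, with mean scores near 3 on a five-point scale.

The reason is the timing of deletion. CreERT2 acts only in cells expressing the Cd4 driver while tamoxifen is present. Your mice develop their T cells with the receptor intact, then lose it from mature CD4+ cells, where you have stipulated that it is dispensable. Your colony's requirement must lie elsewhere, such as in T cell development or another T cell subset.

Could the CD8+ cells lose the receptor too, and pull the scores down? With constitutive CD4-Cre they would, because they pass through a CD4+CD8+ stage in the thymus. Mature CD8+ cells have switched Cd4 off, however, so an adult tamoxifen pulse spares them. Some double-positive thymocytes will recombine, but their descendants will add only a small fraction to the established peripheral CD8+ pool over the few weeks of this experiment. That is too little to separate the curves.

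Your blood check should show IL-7Rα falling on CD4+ cells in the floxed mice, and those mice should still become as sick as the Cre-only controls, which share both the Cre and the tamoxifen exposure.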